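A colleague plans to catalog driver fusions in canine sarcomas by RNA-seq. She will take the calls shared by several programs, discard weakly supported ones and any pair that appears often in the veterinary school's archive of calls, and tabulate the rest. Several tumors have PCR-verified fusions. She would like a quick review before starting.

Exempt known pathogenic pairs from filtering when two or more programs call them. Agreement alone won't save a real fusion that looks common in the archive. That loss is known for one pair in a synthetic control, so she needs to check it in dogs. Because unlisted drivers get no protection, she should process the verified tumors unfiltered, filtered, and filtered with the exemption. Each missing fusion's archive frequency and read count will show which rule removed it. With those additions, the plan should go ahead.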